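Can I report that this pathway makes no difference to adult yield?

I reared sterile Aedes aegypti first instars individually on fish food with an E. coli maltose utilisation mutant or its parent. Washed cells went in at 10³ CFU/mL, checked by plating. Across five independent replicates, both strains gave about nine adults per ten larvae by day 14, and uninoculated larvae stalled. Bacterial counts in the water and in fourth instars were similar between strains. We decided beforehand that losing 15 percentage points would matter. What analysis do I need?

Most people would compare the two adult yields with a binomial mixed model, and that is the right choice here.

Such a comparison can mislead when larvae receive a heavy inoculum, around 10⁸ CFU/mL. That much broth-grown biomass probably supplies nutrients the bacteria would otherwise have to make from the diet, so a mutant lacking a useful pathway can look normal. The remedy is to retest near 10³ CFU/mL and check growth and colonisation.

You started at 10³ CFU/mL, so your bacteria already had to build their population from the fish food. Your parent strain works at that dose, and your counts show that the mutant grows and colonises comparably. You need no further dose experiment.

Fit adult ~ strain + (1 | replicate) to the inoculated groups and obtain a confidence interval for the difference in adult yield. If it excludes a loss of 15 percentage points, report the pathway as dispensable for adult yield at this dose on this diet. If it is too wide, add replicates.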